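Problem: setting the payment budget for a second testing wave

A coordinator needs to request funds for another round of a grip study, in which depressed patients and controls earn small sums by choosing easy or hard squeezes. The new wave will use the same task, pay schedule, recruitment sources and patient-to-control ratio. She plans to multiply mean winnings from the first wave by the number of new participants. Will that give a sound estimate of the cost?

Winnings are the sum of the payments a person collects across trials, so they depend on which squeezes that person chooses and completes. Some people switch to hard as the reward grows, while others choose it throughout and tend to be among the higher earners.

That second kind of participant can cause trouble when group averages are used to draw conclusions about motivation. In some grip samples they are around three times as prevalent in depression, making patients as a whole look readier to work for low rewards. Labs do not all see this, so a researcher asking that question should count them locally and compare the groups with and without them.

Here the quantity wanted is the money to be paid out. Total cost equals the number of people multiplied by their mean payment, however that mean comes about. The task and population are staying the same, so a similar mix of choosers can be expected, and all of them must be paid. Leaving out those who always choose hard would tend to leave the budget short. The usual calculation is correct.

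1. List the total winnings paid to every first-wave participant, and reconcile the list with the payment receipts.
2. Calculate the mean and standard deviation, s, from the whole list. Use the mean because the median does not scale up to a total.
3. Multiply the mean by N, the planned number of new participants.
4. Add a reserve for chance variation. With n people in the first wave, the standard error of the predicted total is about s × √(N + N²/n), and twice that is a reasonable margin.
5. Add attendance fees and travel costs, including those for any replacement participants.

Submit the request using the full-sample mean plus these additions.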